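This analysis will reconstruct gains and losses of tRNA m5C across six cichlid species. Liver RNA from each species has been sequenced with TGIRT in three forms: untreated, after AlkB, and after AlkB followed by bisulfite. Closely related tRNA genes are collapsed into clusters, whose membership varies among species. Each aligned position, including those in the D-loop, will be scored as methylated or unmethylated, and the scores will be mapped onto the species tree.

Retained C in a collapsed cluster has two possible sources besides failed conversion: protected cytosines, and modified uridines that TGIRT miscopies. The latter, probably acp3U at positions 20, 20a and 20b, persist after AlkB. A species that merely expresses an extra U-encoding gene could thus appear to have gained methylation.

Before scoring, we will flag positions where expressed members encode both C and T. Reads will be assigned to members without using the flagged base. Each species' AlkB-only library will supply the C-encoding transcript fraction, f, and the rate at which U members read as C, e.

A flagged position will count as methylated only if retention clearly exceeds (1−f)·e or persists in independently assigned C-member reads. We will not simply divide retention by f, which would inflate the uridine contribution. Unresolved positions will be coded as missing, so that they imply neither gain nor loss.

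Signals explained by U members will be reported as likely misincorporation. Their attribution to acp3U will remain provisional without mass spectrometry or another independent method.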